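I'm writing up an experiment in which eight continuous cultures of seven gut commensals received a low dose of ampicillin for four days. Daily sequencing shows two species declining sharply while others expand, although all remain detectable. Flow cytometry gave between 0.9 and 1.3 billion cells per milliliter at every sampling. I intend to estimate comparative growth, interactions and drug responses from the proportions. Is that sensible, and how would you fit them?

Your plan is sound. Antibiotic experiments cause trouble when the whole population crashes and rebounds, pushing the variance of mean-scaled load toward 1 or beyond. Relative growth estimates can then part company with absolute ones, even while interactions and drug responses remain useful. Your cultures changed membership shares while staying between 0.9 and 1.3 billion cells per milliliter, so that variance is a few hundredths at most.

Go ahead with the ordinary log-ratio Lotka-Volterra fit. Smooth the proportions as (p + 0.001)/1.007, and use the species with the least variable Δlog p/Δt as the denominator. Regress each day's log-ratio change on the previous day's proportions and drug indicator. Ridge works well here, with separate penalties for growth, interactions and drug effects chosen by leaving out whole vessels. Check that forecasts for those vessels beat a no-change prediction.

You can then interpret all three sets of coefficients as differences from the denominator species. For drug responses, subtract the coefficient of the species steadiest under ampicillin, and read little into weak effects.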